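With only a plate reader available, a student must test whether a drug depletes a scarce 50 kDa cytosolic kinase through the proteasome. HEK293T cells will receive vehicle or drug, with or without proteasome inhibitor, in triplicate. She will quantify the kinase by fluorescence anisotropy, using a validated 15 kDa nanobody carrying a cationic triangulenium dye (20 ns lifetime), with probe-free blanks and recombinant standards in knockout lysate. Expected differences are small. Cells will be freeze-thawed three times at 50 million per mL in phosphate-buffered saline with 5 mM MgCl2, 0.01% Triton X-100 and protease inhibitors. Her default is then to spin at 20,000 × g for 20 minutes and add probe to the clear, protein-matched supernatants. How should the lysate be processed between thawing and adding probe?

The probe suits the size change. The free nanobody should tumble in roughly 6 ns and the complex in roughly 25 ns, which a 20 ns lifetime distinguishes well. Probe-free blanks address autofluorescence and scatter, while protein matching and lysate standards should largely cover viscosity. The Triton is around or below its critical micelle concentration, so micelles should contribute little.

Anisotropy reports kinase, however, only if nothing else slows the probe. That is easy to satisfy with purified proteins, but a clear supernatant from a 20,000 × g spin still contains ribosomes and other RNA. At 10 to 20 pg of RNA per cell, this lysate could hold 0.5 to 1 mg/mL, or millimolar nucleotide, and the magnesium helps keep ribosomes intact. A planar, cationic triangulenium dye is a plausible nucleic acid binder, however specific the nanobody is. Physiological salt weakens the electrostatic attraction but need not prevent stacking. Even a few percent of probe held on such large particles could rival a small change in a scarce kinase.

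Would the controls absorb this? Blanks contain no dye, so they miss it. Knockout standards correct it only if the accessible RNA is the same in every sample, and matching protein does not ensure that. Proteasome inhibition disturbs translation and polysomes, and the drug might too, so the background could track treatment and mimic or conceal rescue.

A harder spin would remove ribosomes but leave small RNAs, and could remove kinase held in large complexes. Digestion deals with the polymers more directly. Since phosphate and salt inhibit standard Benzonase, the enzymes must suit this buffer.

She should digest the thawed lysates with RNase A plus a salt-tolerant DNase, starting with about 30 minutes on ice, then spin as planned, match protein and add probe, treating standards and blanks identically. Beforehand, she should confirm that probe anisotropy in digested knockout lysate has fallen to a stable baseline that is the same across all four treatments, extending the digestion if needed.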